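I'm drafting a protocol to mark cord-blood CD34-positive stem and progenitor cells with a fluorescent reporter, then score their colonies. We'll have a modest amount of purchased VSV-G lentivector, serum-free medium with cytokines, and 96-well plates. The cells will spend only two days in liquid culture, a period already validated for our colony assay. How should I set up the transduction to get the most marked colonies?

Loss of colony-forming ability during culture is the familiar fear, but you are staying within your validated window. The open issue is that scarce particles have to attach to cells in a fluid that nobody selected for attachment. Wherever that is so, yield may be held down by the fluid's physical character, perhaps through fleeting contacts, while the cells get blamed for being resistant.

Your serum-free medium is nearly as thin as water, so you may get fewer marked colonies than the vector could deliver. In primary NK cells, methylcellulose at 3 centipoise (cP) lifts transduction by BaEV-enveloped vectors about five- to eightfold without apparent toxicity. It beats commercial enhancers, and adding them brings no further gain. VSV-G hardly benefits in those cells, apparently because its receptor is scarce there. In blood stem cells both envelopes seem to benefit, but that evidence is preliminary, so treat this as a lead to test.

Calibrate roughly 56 kDa methylcellulose in your basal medium at 37°C. Split each donor's cells between unthickened medium and final viscosities of about 2, 3 and 5 cP, since the best value is likely to be intermediate. Keep your own cytokines, and use a vector dose low enough that saturation can't conceal a difference. Wash after 24 hours and plate as usual. Score marked and total colonies once they mature, because early fluorescence can come from carried-over protein. Adopt thickening if it increases marked colonies without reducing the total.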